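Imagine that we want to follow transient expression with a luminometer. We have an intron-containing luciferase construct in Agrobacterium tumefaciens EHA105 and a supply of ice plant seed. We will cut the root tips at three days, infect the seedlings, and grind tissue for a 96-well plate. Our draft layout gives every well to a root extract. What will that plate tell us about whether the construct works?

If the wells stay dark, it will tell us very little. Once you grind a single organ, you lose sight of everything happening in the rest of the plant.

Consider what GUS staining shows in three- to five-day-old ice plant infected with EHA105 carrying pBISN1. Take off the root tip, and a larger fraction of seedlings turn blue. But where? Mostly in the seed leaves, less often in the stem, and not in the root. One possible explanation is that wound compounds stimulate the bacteria while each tissue's susceptibility decides where expression occurs.

Now, we cannot assume that luciferase in a luminometer will give the same map. So we redraw the plate. We keep the wounding, take one infected batch, and prepare separate extracts from equal amounts of cotyledon, hypocotyl and root. Our intron matters here, because leftover bacteria cannot splice it out and make the enzyme.

Cotyledons are our first bet, and dark root wells are no reason to start recloning. We read the trial plate, pick the brightest organ, and fill the later plates with that.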